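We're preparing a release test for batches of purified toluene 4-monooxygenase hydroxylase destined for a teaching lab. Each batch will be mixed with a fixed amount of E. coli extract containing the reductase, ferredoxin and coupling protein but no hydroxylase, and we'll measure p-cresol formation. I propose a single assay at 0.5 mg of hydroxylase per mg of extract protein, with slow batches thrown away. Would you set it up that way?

Your extract fixes the supply of three partners while you add the fourth component at one large dose. In that arrangement, the iron-deficient oxygenase of Rhodococcus isoprene monooxygenase gives less total activity at 0.25 mg per mg than at about 0.1. Your hydroxylase may or may not share that behavior, but a single slow assay cannot distinguish a poor batch from too much of a good one.

1. Test each batch in duplicate at 0, 0.025, 0.1 and 0.25 mg per mg, holding extract and buffer volumes constant. Include a trusted batch if you have one.

2. Subtract the zero-dose rate and plot p-cresol formation against dose.

3. If the curve is still rising, continue to your 0.5 mg per mg. If it turns downward, work below the peak.

4. Calculate specific activity as net rate divided by added hydroxylase, using only the region where the two are proportional.

Set the release dose within that region, and reject a slow batch only after it has also failed at the low doses.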